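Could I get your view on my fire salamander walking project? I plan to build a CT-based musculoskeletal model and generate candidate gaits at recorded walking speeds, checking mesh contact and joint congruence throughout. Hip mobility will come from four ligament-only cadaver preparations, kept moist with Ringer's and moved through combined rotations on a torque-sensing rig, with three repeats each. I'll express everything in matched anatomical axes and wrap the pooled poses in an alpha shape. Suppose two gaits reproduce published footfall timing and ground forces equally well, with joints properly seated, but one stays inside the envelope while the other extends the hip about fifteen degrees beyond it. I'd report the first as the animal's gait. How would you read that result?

The comparison depends on whether the edge of your envelope is a limit the living hip must obey, so I would start with what each step does to that edge.

Removing muscle takes away bulk and passive tension, which should widen the range and make an excursion beyond it look more damning. Repeated loading also tends to loosen ligaments. Drying would stiffen such a tiny capsule quickly, but amphibian-strength Ringer's should prevent that. Matched axes and your seating checks make a coordinate mismatch or a disguised dislocation unlikely.

The rig is harder to dismiss. It moves the femur until you reach a chosen torque, and it also influences how the head sits and slides in the socket. A salamander hip is largely cartilage within a compliant capsule, so resistance may rise gradually, with a small change in torque shifting the apparent limit by many degrees. In life, muscles and body weight compress the joint and load it in several directions together. That could permit properly seated poses which the rig never reaches. Three repeats could agree closely while sharing this bias.

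The alpha shape then encloses only the poses you visited. Because available extension depends on abduction and long-axis rotation, a thinly sampled combination can look forbidden, especially with a tight alpha. Fifteen degrees is substantial, but could plausibly arise from these effects. Footfalls and ground forces cannot settle it, since trunk bending, pelvic rotation and the knee can compensate for different hip angles.

I would therefore report both gaits as compatible with the walking data, with the first better supported by the measured passive range. I am fairly confident that naming it the animal's gait risks rejecting a real movement, although that does not make the second correct. Before choosing, compare both with hip angles from walking animals, ideally from biplanar X-ray recordings expressed in the same axes.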